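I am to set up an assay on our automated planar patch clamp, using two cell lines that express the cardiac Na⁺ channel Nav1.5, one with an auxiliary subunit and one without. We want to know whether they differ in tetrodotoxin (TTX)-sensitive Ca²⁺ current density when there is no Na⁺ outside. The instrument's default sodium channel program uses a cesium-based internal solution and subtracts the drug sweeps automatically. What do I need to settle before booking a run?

The internal reservoir matters most. A chip supplies Cs⁺ to the cytoplasm just as a glass pipette does, and in Na⁺-free solution that Cs⁺ carries current out through the channel. TTX removes both Cs⁺ exit and Ca²⁺ entry, so the software would report their balance as though it were Ca²⁺ current. Loading K⁺ would leave me with the same trouble.

Nav1.5-expressing cells do show outward current. Complete masking, and its relief by impermeant N-methyl-D-glucamine (NMDG⁺), are known from mouse apical myocytes at room temperature. How much would be hidden in our lines remains to be seen.

1. I'll load the internal side with 150 mM NMDG⁺, 4 mM Mg-ATP and 5 mM EGTA, taken to pH 7.3 with HCl/Tris base.
2. I'll record in 150 mM NMDG⁺, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, taken to pH 7.4 likewise. Any Na⁺, K⁺ or Cs⁺ left from cell handling or sealing must be washed away, since it could carry inward current.
3. Both lines will share these solutions, and I'll confirm that seals hold in them.
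4. I'll program a −100 mV holding level and steps spanning −90 to −25 mV, followed by the same series in 10 µM TTX.
5. I'll divide each well's difference current by its cell's capacitance and compare the lines voltage by voltage.

If the facility wants to keep its default, I'll first try both internals on each line, with the same harvest and bath. Outward TTX-sensitive current with Cs⁺, or clearly more inward current with NMDG⁺, rules the default out, though it won't tell me why they differ. Matching inward currents with nothing outward would clear Cs⁺ for those cells and voltages. Blank traces with both would settle nothing, and I'd test the setup with mouse septal cells.

I'm booking the first run with NMDG⁺ inside.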